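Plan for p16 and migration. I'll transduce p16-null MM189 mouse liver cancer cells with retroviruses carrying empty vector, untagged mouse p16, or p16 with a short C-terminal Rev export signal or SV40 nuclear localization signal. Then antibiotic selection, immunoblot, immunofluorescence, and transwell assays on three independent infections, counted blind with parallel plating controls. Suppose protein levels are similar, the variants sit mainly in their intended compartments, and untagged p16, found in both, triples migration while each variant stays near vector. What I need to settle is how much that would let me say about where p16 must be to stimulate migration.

Both variants differ from your active control in carrying a tag as well as in location, so tag damage could in principle explain both failures. It would have to remove nearly all activity in each case. That seems unlikely, because p16 binds CDK4/6 through its ankyrin repeats, its C-terminal tail is flexible and largely dispensable, and these two short tags are chemically very different. Similar protein levels also argue against gross misfolding, although they do not prove function.

Insufficient local dose is a weaker explanation. At similar total expression, each variant should supply its favoured compartment with at least as much p16 as the untagged protein does.

Your result would therefore support the conclusion that concentrating p16 in either compartment alone is insufficient, and that stimulating migration in MM189 cells probably requires access to both. It would not distinguish two separately required pools from a need for movement between them, or identify where the migration signal is delivered.

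To strengthen the claim, confirm CDK4/6 co-immunoprecipitation and test transport-dead versions of each tag, which should restore migration. Then coexpress the two variants. Rescue would favour separate pools, while failure, with those controls working, would suggest that normal shuttling matters.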